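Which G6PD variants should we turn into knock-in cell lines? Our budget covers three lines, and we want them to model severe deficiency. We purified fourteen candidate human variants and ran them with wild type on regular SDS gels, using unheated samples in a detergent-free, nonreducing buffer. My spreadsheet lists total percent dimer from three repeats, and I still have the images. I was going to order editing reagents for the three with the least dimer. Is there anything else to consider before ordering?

Reanalyze the images first, and shortlist variants with excess slow dimer and reduced monomer. Low dimer is normal on your gel, where functional G6PD runs around 70% monomer. Severe variants with defective structural NADP+ binding tend to remain paired in a poorly active form that migrates more slowly. Your current choice could spend the budget on three mild variants.

Provided all samples were incubated identically, split the signal near 116 kDa into its top, middle and bottom bands, rerunning if they merge. Subtract background and divide each band, monomer included, by the four bands' combined intensity. Compare your repeats with wild type using one-way ANOVA followed by Dunnett's test. Favor the largest increases in top band, treating their exact order as uncertain.

Not every lab gets the same outcome, so validate before buying anything. Run K403Q as a defective reference, make sure the shift vanishes on fully denaturing SDS-PAGE, and look for low activity and missing tetramer by size exclusion. If fewer than three qualify, assay the rest for specific activity and thermostability, because an ordinary lane can conceal a deficiency.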